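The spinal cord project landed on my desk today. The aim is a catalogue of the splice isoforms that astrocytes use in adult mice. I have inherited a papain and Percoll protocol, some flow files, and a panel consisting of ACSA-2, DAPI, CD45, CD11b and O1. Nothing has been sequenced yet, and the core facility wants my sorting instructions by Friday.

For isoforms, I need to know whose RNA is in the tube. In adult brain, a simple ACSA-2-positive gate admits intermediate events that contribute neuronal and endothelial transcripts despite all my exclusions. If cord behaves similarly, I could credit astrocytes with neuronal exons. It is tempting to assume that digestion disposes of neurons, but DAPI cannot flag a fragment that has no nucleus.

I will start from live singlets lacking CD45, CD11b and O1, then draw high and intermediate ACSA-2 gates. Plotting each on forward and side scatter should help me see where one population ends. My default will be to collect only the high one.

The evidence for this is limited and comes from whole brain, so cord needs its own pilot. I will run qPCR on high-only, high-plus-intermediate and unsorted material for Aldh1l1, Snap25, Tubb3, Pecam1 and Tie1. I want the first enriched and the other four very low, and I will raise the cutoff if they linger. The catalogue should also state that truly dim astrocytes may be missing.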